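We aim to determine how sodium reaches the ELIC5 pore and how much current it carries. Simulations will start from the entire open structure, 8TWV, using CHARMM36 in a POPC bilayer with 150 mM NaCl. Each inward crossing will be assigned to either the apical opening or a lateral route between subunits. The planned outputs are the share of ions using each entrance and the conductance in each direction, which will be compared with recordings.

Before applying any voltage, we will relax the full protein for about 1 µs with its backbone unrestrained. Simply holding ELIC5 at the deposited coordinates suppresses inward conductance to about a quarter of the experimental level while leaving outward conductance correct. Entry routes counted in that model would describe a channel with artificial rectification.

Preparation will consist of 5 ns under 5 kcal/mol/Å² backbone restraints, their gradual removal over 20 ns, and 25 ns of further equilibration. Four replicates will then undergo the microsecond relaxation at zero voltage, with 0.25 kcal/mol/Å² restraints keeping the agonist in place.

Frames will become eligible once the RMSD reaches its plateau, expected at 500–600 ns. We will choose at least two with open, continuously hydrated pores. Modest pore narrowing will not disqualify a frame, since relaxed ELIC5 narrows there and keeps conducting while its fenestrations and apical opening expand.

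For production, each backbone will be restrained to its selected frame at 5 kcal/mol/Å². Every frame will receive three 150 ns replicates at each of 0, ±100 and ±250 mV, giving at least 30 trajectories. Currents will come from net charge transfer over time, and each polarity will have its own fitted conductance. We will trace inward-permeating ions back to their entrance and calculate the fraction using each route.

We expect predominantly lateral entry, inward conductance near the recorded value, and an outward-to-inward ratio less than half that of the deposited model. Outward conductance should exceed experiment by roughly 75%, so the remaining asymmetry will be reported as a discrepancy of the model.

Recovered current will not be taken as proof that narrow fenestrations cause the deficit, because Na+ trapping at their acidic residues is also possible. All primary route and conductance estimates will come from the relaxed, snapshot-restrained trajectories.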